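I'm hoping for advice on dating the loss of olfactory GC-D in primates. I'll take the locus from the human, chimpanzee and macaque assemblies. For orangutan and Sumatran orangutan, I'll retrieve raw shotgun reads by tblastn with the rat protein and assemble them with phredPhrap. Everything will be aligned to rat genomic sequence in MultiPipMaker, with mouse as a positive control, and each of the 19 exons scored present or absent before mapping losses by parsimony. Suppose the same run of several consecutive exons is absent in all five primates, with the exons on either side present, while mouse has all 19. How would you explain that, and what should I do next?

Scoring exons by alignment works best on complete sequence from conserved genes, so I should ask whether draft data from a decaying gene meet those requirements.

Could the exons lie in sequencing gaps? That is plausible for either orangutan, where shotgun coverage may be patchy. But gaps would have to remove the same run in five datasets, including the high-quality human assembly, while sparing both flanks. That is very unlikely.

Could the exons be present but too diverged to align with rat? Mouse is too close to rat to test this. However, tens of millions of years of neutral decay add only modest divergence, and the neighbouring primate exons remain detectable. Decay should produce scattered misses instead of one consistent block.

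I would read this as a single deletion in the common ancestor of apes and Old World monkeys, before their split roughly 25–30 million years ago. That is a minimum age for gene loss, since an earlier mutation may already have inactivated it. Next, I would confirm continuous sequence and a shared deletion junction in human, chimpanzee and macaque. Then I would examine New World monkeys, tarsier and lemurs for the deletion and shared frameshifts or stop codons to bracket the date.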